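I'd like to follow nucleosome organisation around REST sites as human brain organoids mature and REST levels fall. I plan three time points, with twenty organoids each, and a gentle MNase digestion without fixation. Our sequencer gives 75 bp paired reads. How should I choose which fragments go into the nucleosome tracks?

You'll be sorting a mixture by size, and a size class collects everything that fits, inflating whichever component it is named after. In assays of lipid attachment to the protein LC3B, a soluble intermediate can share the product's gel band, making even an inactive reaction look productive.

Your equivalent of that intermediate may be DNA sheltered by the REST complex. Bound sites can yield 122–137 bp fragments, so a standard 130–200 bp selection could turn declining REST into apparent nucleosome loss. This isn't seen uniformly across labs, and organoids will need their own check.

At the stage with most binding, display fragment length against distance from the motif. Put your nucleosome cutoff above any central cluster, beginning with 162–188 bp and accepting the loss of 138–161 bp. Give 122–137 bp its own track. Short fragments should peak on the motif, and long ones on either side. Hold windows and digestion constant across stages, and before claiming that either REST or a nucleosome has gone, obtain REST ChIP at every stage and H3 ChIP from light and heavier digests.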